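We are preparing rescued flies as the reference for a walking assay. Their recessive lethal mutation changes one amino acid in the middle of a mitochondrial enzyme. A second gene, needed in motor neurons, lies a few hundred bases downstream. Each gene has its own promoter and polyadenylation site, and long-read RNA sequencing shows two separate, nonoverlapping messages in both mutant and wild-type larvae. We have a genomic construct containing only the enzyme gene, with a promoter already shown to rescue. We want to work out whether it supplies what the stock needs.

The protein in a rescued fly comes from two sources, the messages made by its own genes and those made by the transgene. For each product, total protein is therefore roughly the chromosomal contribution plus the transgenic contribution. A construct needs to replace whichever chromosomal contributions the mutation has damaged.

When two proteins are translated from one message, a point mutation can lower both by changing that message's stability or translation. Supplying only the named gene can then leave flies alive but short of the partner, which is why such loci call for both coding sequences intact.

Here the sequencing shows separate messages. The altered base is absent from the neighbor's RNA, so there is no shared transcript through which it could deplete that protein. The term that needs replacing is the enzyme, and the ordinary single-gene construct is the right choice. Proceed as follows.

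1. Insert the construct at a defined landing site, keeping the validated promoter, and confirm its sequence.
2. Cross it into the mutant background and identify homozygous mutants that carry it.
3. Count all emerging adults, including malformed ones. Divide the observed fraction of rescued homozygotes by the fraction expected from the cross, allowing for any lethal balancer classes. A value near one indicates restored viability.
4. Compare wild-type flies carrying zero, one and two copies, with matched insertion-site controls, to see whether extra enzyme or the insertion itself does harm.
5. Measure walking in rescued flies and background-matched wild type of the same age and sex, using several independent crosses. Survival can require less protein than normal movement does, so viability alone cannot qualify the stock.

If survival, appearance and walking match wild type, adopt these flies as the reference. The downstream gene does not need to be added.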